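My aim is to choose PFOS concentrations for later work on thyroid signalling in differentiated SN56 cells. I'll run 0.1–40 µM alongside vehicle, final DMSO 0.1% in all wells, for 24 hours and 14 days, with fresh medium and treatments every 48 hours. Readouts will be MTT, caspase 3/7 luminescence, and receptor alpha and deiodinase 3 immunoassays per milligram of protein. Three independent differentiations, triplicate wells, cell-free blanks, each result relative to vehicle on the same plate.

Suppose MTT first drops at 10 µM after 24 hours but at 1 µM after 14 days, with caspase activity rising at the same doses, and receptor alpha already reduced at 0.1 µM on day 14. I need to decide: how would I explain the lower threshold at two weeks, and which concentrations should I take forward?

I'll follow the PFOS first. It is neither appreciably metabolised nor volatile, so it stays dissolved, binds medium protein or plastic, or enters cells. Each change removes the medium fraction and renews the supply, leaving cell-associated PFOS behind. Doses therefore do not simply add up, but cell burden could rise if equilibration is slow. Even at constant burden, injury has fourteen times longer to develop.

Next comes the signal. MTT could fall through weaker metabolism alone, but caspase rising at the same doses supports apoptosis. Dead cells lost during feeding would make me underestimate cumulative caspase activation. Receptor alpha is measured per milligram of remaining protein, so cell loss alone would not lower it, especially at 0.1 µM, where neither toxicity readout moves.

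Could DMSO be responsible? At 0.1% it is usually tolerated, and every well receives the same amount for the same time. It would need to sensitise cells strongly to PFOS to create a tenfold shift, which seems unlikely.

I would explain the lower threshold as cumulative toxicity, from progressive injury and possibly greater cellular PFOS burden. Separating those would require measuring cellular PFOS. The receptor falls below the cytotoxic threshold, although that does not show it causes death. For 14-day signalling work, I would take 0.1 µM forward, add 0.01 and 0.03 µM to seek a no-effect level, include 0.3 µM with a viability check, and retain 1 µM as the toxic comparator. For 24-hour work, I would use 0.1–1 µM, with 10 µM as the comparator.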